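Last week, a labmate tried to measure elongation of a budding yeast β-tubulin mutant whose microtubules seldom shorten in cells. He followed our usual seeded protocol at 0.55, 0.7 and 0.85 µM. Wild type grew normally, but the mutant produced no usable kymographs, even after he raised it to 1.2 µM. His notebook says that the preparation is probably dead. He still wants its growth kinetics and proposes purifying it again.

Take the existing mutant preparation down in concentration, through 0.5, 0.35, 0.25, 0.15 and 0.1 µM, before replacing it. Its cellular behavior suggests that it favors assembly, and such tubulin may polymerize or aggregate in solution at the concentrations that suit wild type. Every attempt so far could have been too concentrated, and bare seeds cannot distinguish that from dead protein.

If a lower range works, he should collect rates at several concentrations within it, repeat independently and fit v = kC − b, where v is growth rate and C is concentration. Comparing k with the wild-type slope compares apparent on-rates, even without overlapping ranges.

If none works, the fallback is a 1:1 blend against pure wild type at his three original totals. He must also run 0.425 µM wild type alone. If that stays bare while the blends grow, the mutant contributes, although the rates characterize only the blend. This fallback has been little tested. Pelleting a warmed mutant reaction would help check whether polymer or aggregates are forming.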